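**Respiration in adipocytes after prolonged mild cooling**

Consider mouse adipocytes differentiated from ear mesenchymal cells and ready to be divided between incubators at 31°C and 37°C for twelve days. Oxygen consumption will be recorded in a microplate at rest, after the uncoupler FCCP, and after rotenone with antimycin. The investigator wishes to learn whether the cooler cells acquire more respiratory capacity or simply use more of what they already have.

The essential choice is to measure both cultures at both temperatures. Basal respiration is roughly 2.5 times higher in adapted cells under either condition, but their greater FCCP maximum, evident at 31°C, can be lost from view at 37°C. Warming apparently brings them near their limit and also accelerates the controls. What sets that limit is unknown. A single warm run can thus falsely suggest that adaptation consumed reserve and added no capacity.

1. Prepare a shared plate for each assay temperature by culturing cut halves separately and rejoining them. Replating onto adhesive-coated wells, inverted overnight, gives better control of cell number but risks dedifferentiation.
2. Hold each plate at its assay temperature, without CO2, for about 90 minutes.
3. Record initial, FCCP-stimulated and inhibited rates. Begin with 1 µM FCCP and titrate in all four conditions.
4. Calculate basal respiration as initial minus inhibited, maximal as peak minus inhibited, and spare as maximal minus basal. Work well by well, because the inhibited rate can be elevated in adapted cells at 31°C.
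5. Normalize to DNA to allow for drift in cell number.
6. Compare cultures within each assay temperature, and test the interaction of culture and assay temperature for each parameter. Suspect masking when the basal-to-maximal ratio nears one in warmed cells.
7. Corroborate any gain by looking for more mitochondrial DNA relative to nuclear DNA, faster ADP-stimulated respiration of isolated mitochondria on complex I and II substrates, and more subunits of complexes I–III.

If only a 37°C run is available, report the basal rise, note that similar maxima at this temperature may hide an increase, and leave capacity and reserve undecided.

The supporting evidence is confined to cultured mouse adipocytes from one laboratory, so determine the effect's size in the cells at hand. It does not extend to brief cooling or UCP1-driven thermogenesis.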